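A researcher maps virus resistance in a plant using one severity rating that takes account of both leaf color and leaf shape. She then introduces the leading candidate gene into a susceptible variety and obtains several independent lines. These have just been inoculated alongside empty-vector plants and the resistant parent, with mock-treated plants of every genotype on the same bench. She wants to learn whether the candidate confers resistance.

**1. What matters most when she records disease?**

She should give every symptom its own score, from 1 for absent to 5 for severe throughout, and never merge them. Scoring should be blind, against same-line mocks, and on several dates. A lone gene may supply only part of the parent's protection, so her original rating would be dominated by whichever symptom remains.

**2. Which comparisons answer her question?**

She should test each line against empty-vector plants, symptom by symptom, using Mann–Whitney tests corrected for multiple comparisons. She should also quantify virus in young leaves and calculate fold reduction as control load divided by line load. Demanding the resistant parent's health would be too strict, because plants with a tenth of the virus can still be badly misshapen.

**3. Suppose color improves but shape does not. What may she conclude?**

If independent lines reproducibly show better color and less virus, the gene confers resistance with incomplete protection. Unchanged load would suggest tolerance. If she singled out color after seeing the data, she should specify it before repeating the experiment.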